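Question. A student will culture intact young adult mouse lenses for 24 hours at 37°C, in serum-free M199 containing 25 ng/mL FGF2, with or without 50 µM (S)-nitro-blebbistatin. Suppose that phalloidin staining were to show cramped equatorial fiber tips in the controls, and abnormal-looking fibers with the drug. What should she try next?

Model answer. Both additives are at familiar concentrations that have not been fitted to this preparation. An amount that suits one job can overshoot in another, and the resulting distortion is easily mistaken for poor survival or a specific drug action.

Here, adding more growth factor to rescue the controls would be a move in the wrong direction, because FGF2 at 5–25 ng/mL already suppresses protrusions and tightens packing. Nor could she safely attribute the treated fibers' appearance to myosin inhibition.

She should lower both doses. Whole mouse lenses need only about 1 ng/mL FGF2 for a day, far below explant differentiation levels. Nitro-blebbistatin works at 40 µM, although fibers look abnormal at 50 µM. She should repeat with 1 ng/mL throughout and 40 µM drug, checking that controls resemble freshly fixed lenses, with smooth hexagons at the fulcrum and lamellipodia further back.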